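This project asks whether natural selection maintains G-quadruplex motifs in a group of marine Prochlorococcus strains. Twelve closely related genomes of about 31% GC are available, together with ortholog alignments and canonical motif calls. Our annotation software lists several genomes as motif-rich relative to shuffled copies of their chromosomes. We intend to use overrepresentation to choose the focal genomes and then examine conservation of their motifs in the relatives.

**Stage 1 will reassess the focal genomes.** The software's labels will not determine inclusion. An AT-rich genome can owe its motifs to kilobase-long stretches of G-rich DNA, which chromosome-wide shuffling disperses. We could otherwise seek an evolutionary explanation for a count that neighborhood composition already predicts.

We will make 1,000 controls per genome by dinucleotide shuffling inside successive 1-kb windows, leaving each window in place. After identical scans of both strands, p will equal (b + 1)/1,001, where b is the number of controls with at least as many motifs as the original. This result will determine inclusion. We will check its robustness with 200-bp windows and with repeated motif sequences counted once. If no genome qualifies, we will report no excess beyond local composition, without ruling out function.

**Stage 2 will test retention.** A surviving excess does not itself demonstrate selection. Within each orthologous alignment, we will compare how often guanine runs remain intact inside and outside motifs. Only better retention inside motifs will count as support, since relatives can share motifs through ancestry alone.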